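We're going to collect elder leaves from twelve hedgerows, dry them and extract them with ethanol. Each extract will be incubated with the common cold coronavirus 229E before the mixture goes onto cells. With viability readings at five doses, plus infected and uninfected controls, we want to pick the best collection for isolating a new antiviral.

Start with what a well reports:

P = (sample − virus control) / (cell control − virus control).

P reflects everything in the extract, which commonly includes the chlorophyll breakdown product pheophorbide A. At dose d and pigment mass fraction w, the well receives d × w. Thus 25 µg/mL at 0.2% supplies 50 ng/mL, a level that can protect against SARS-CoV-2. A high P therefore needn't mean anything new.

Reports differ between labs and don't establish this for 229E, so test pure pigment at your extracts' levels, both under their lighting and strictly shielded. If it is inactive with normal handling, rank by P. If shielding weakens it, standardize lighting.

If it is active, build its curve f from three independent runs and measure w by HPLC at 650 nm. Pigment alone predicts f(d × w), leaving:

Excess = P − f(d × w).

As f approaches 100%, no room remains for an excess, so dilute further. Fractionate first the collections that exceed 80% protection at non-toxic doses, with an excess that is significant after multiple-comparison correction and repeats independently.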